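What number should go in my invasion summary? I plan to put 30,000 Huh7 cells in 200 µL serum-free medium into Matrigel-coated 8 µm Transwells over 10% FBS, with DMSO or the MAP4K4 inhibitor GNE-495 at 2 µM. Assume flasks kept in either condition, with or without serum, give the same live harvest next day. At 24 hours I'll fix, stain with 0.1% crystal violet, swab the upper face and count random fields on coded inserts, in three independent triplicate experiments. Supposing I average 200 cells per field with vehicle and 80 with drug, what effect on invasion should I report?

My first question is whether the drug could simply leave fewer cells available to cross. To turn 200 into 80 that way, it would have to remove about 60% of the live population within a day. The flasks give equal live harvests with or without serum, covering both sides of the membrane. Matrigel could alter sensitivity a little, but matrix attachment generally supports survival, so I dismiss killing or slower division as the explanation.

Next I consider what the other materials do. Matched DMSO, Matrigel and the serum gradient are common to both arms. MAP4K4 inhibition can change adhesion and spreading, so could treated cells cross and then fall off, or resist the swab? More than half would have to detach from a serum-coated underside, which seems unlikely when they remain harvestable in flasks. Swabbing follows fixation, and any cells left on top in the drug arm would shrink the apparent effect. Crystal violet uptake may vary with cell size, but you are counting cells, so staining intensity hardly matters.

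I would report that 2 µM GNE-495 reduced Huh7 invasion through Matrigel by 60% at 24 hours, to 40% of vehicle (80 versus 200 cells per field), with no change in live cell number in parallel cultures. Give the spread across the three independent experiments. That figure includes any reduction in general motility, and it describes the compound's effect without proving that MAP4K4 is the only kinase involved.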